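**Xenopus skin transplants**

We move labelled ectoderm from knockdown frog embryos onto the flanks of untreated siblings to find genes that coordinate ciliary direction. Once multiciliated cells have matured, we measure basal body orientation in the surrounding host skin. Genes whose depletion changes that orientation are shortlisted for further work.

Poor healing can itself redirect polarity: in Clytia, incompletely integrated grafts can become aboral poles that orient distant cells. Evidence is sparse, so test this in frog skin.

1. Reconstruct uncompressed actin stacks before viewing angles, because projections hide height.
2. Separate out bulges, rosettes and grafts encircled by stretched cells, because these could mimic hits.
3. Compare flush grafts with matched controls on every side, because Clytia core polarity knockdowns reverse aboral neighbours while sparing the others.
4. Vary graft position, because strong orienting signals may conceal reversal, as nearby Wnt3 can in Clytia.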